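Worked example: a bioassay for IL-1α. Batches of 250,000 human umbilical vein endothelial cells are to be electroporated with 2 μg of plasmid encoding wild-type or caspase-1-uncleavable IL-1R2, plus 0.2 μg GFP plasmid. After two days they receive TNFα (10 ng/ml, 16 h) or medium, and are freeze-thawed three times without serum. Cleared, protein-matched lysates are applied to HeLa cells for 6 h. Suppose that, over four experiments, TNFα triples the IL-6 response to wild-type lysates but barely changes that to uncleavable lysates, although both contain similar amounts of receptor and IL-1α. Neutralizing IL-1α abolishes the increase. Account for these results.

Intracellular IL-1R2 binds pro-IL-1α and keeps it inactive, even after the cell ruptures. Caspase-1 can cleave the receptor, freeing IL-1α for processing by calpain and signalling through IL-1R1. Freeze-thawing mimics necrosis, and HeLa IL-6 release reports how much of the cytokine is available to signal.

Could TNFα carried over in the lysates be stimulating the HeLa cells directly? Both sets of transfectants received the same dose, so carryover should raise both responses. The uncleavable lysates barely change, and neutralizing IL-1α abolishes the wild-type increase, so carryover does not explain it.

The results indicate that TNFα promotes caspase-1 cleavage of wild-type IL-1R2, freeing enough IL-1α to triple the IL-6 response. The uncleavable receptor keeps hold of IL-1α despite the same stimulus, so activity stays near baseline. Similar amounts of receptor and cytokine exclude a simple difference in abundance, and neutralization identifies IL-1α as the active agent. TNFα thus makes the contents of necrotic endothelial cells more inflammatory by releasing IL-1α from its inhibitor.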